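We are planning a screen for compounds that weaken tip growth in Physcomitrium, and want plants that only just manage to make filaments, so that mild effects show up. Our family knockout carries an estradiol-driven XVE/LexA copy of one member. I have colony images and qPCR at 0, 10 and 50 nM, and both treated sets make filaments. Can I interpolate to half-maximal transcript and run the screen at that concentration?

Find the screening dose by phenotype first. Rescue can finish below 1 nM, with twofold steps separating states, so interpolation could leave your plants comfortably rescued and hide weak hits. Try 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, recentre for your line, and take the lowest dose reliably giving filaments. Include 1 µM before assuming a plateau, and titrate between 1 nM and 1 µM if it adds expression or rescue. Transcripts are a poor guide, since qPCR may not resolve low doses and maximal expression may fall below the wild-type family total.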